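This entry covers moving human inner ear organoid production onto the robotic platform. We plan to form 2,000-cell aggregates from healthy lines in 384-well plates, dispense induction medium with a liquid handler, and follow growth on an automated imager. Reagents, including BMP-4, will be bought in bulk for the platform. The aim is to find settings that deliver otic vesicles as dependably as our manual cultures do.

Do not copy the manual BMP-4 concentration into the dispenser. Although healthy lines can share a dose within one lot, a new purchase reportedly displaces that dose by up to sixteenfold. Accurate dispensing cannot correct for this.

1. Reserve one lot, and record how it is reconstituted and stored. Either the protein's activity or its handling might underlie dose shifts, so hold both steady.

2. Form the platform aggregates two days before induction, alongside a manual set of 3,500-cell aggregates. The thickness target applies to the larger size, which makes that set your reference.

3. On day 0, place both sets in E6 containing 2% Matrigel, 10 µM SB431542 and 4 ng/mL FGF-2. Add BMP-4 at 0, 0.625, 1.25, 2.5, 5, 10 or 20 ng/mL. The range is wide because the old dose may be a poor guide.

4. Image about ten aggregates per dose and format on day 3. Do not let the queue delay this, since roughly half of lines later become too dense for the outer epithelium to be seen.

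5. Measure that layer at three positions per aggregate and take the mean. The imager's area and circularity outputs are no substitute, because they respond less consistently across lines.

6. Mark the dose nearest 36 µm, allowing about 6 µm either way. BMP-4 thins the layer, so thick readings point to a higher dose. For the smaller aggregates, this is only a first estimate.

7. Culture all groups to day 21, and count aggregates with otic vesicles stained for CDH1, TFAP2A and SOX10. Outcomes vary from lab to lab, and this shows which thickness predicts success in our format.

8. Confirm the best platform dose in each production line by the same staining. Then program that dose, log its day 3 thickness as the platform's guide, and repeat the series whenever the lot changes.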